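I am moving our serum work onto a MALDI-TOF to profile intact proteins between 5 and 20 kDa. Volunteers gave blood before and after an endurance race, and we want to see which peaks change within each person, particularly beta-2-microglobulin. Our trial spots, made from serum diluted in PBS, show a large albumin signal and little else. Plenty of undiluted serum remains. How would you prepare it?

Precipitate the large proteins with acetonitrile, and above all replace the PBS with pure water. Abundant proteins come down between about 50% and 60% solvent, while small ones can remain dissolved. Extra salt lowers the point at which the small ones follow, so both end up in the pellet. Retreating to 50% just leaves more albumin. This all happens in the tube, whichever instrument comes next.

1. Combine 50 µL of undiluted serum with 50 µL of water. Distrust even ammonium bicarbonate, although its effect is unconfirmed. Leave out urea, which may keep albumin soluble. Acetonitrile causes partial unfolding unaided.
2. Add 150 µL of acetonitrile and mix to give 60%. For another fraction f, multiply the aqueous volume by f/(1 − f).
3. Hold the tube in an ultrasonic bath at 20 °C for 10 minutes.
4. Spin for 10 minutes at 12,000 × g.
5. Transfer the supernatant and dry it under vacuum, then redissolve, desalt and spot as usual. Expect most abundant proteins to fall by around nine-tenths or more.

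Before committing the race samples, run pooled serum at 45, 50, 55, 60, 65 and 70%. Support for the salt effect is only qualitative, and serum contributes salt itself. Inspect every pellet and supernatant on a stained gel, and immunoblot for beta-2-microglobulin, because an albumin-free lane says nothing about target survival. Take the lowest percentage that removes albumin and keeps the target. If none works, increase the water before reducing the solvent.

Next, spike intact target into serum and, in parallel, into finished supernatant. After subtracting the unspiked signal, divide the first response by the second to estimate recovery. Repeat this for each protein you intend to report, and prepare replicates so that you can distinguish race effects from handling variation. Do not use this fraction for proteins much above 30 kDa.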